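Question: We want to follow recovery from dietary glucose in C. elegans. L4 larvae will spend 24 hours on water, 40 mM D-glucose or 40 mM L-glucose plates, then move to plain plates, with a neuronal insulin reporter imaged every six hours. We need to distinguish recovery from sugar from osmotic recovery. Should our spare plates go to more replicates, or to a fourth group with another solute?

Best answer: Your distinction hangs on one stand-in copying the treatment's physical burden and nothing more. The closer the copy, the more of the treatment's other actions it may retain, and these get booked as background. Pharmacologists meet a related hazard with a spent nitric oxide donor. It looks like a perfect blank, yet can almost wipe out receptor responses in brain sections, probably because of what it decays into.

Your stand-in, L-glucose, isn't metabolized but still reacts like glucose. At your dose and exposure it lowers the insulin signal, whereas sorbitol doesn't. Both sugar groups will therefore start low, and if they climb back together you could mistake recovery from glucose for osmotic recovery. More replicates would only tighten the error bars on that mistake.

Take the fourth group, and make it 40 mM sorbitol, because L-glucose controls for metabolism and can't vouch for osmolarity alone. Use 400 µL of 1 M stock per 10 mL plate, dried for a day before seeding. Run all four groups together, and compare each glucose directly with sorbitol at transfer and at every later time.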